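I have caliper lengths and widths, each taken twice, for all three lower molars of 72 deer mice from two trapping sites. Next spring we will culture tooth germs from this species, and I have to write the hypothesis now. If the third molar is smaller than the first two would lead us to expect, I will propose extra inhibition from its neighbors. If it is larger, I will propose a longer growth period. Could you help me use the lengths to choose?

Bring in your widths before choosing. The same third molars can exceed the inhibitory cascade prediction in length and fall short of it in area, because width can change differently along the row. Neither measure is established as better, so your hypothesis could depend on which column you opened.

Average the replicates, multiply length by width for area, and compare sites and sexes before pooling. For each mouse, calculate D = (M3 − 2M2 + M1)/M1 once from lengths and once from areas. Bootstrap the mice to get a 95% interval for each mean.

If both intervals lie above zero, you have a larger tooth than predicted to explain. If both lie below, you have a smaller one. With any other outcome, state the length and area results separately and examine the width ratios M2/M1 and M3/M1. A long, narrow third molar would point your cultures toward a question about crown shape.

Evidence for such reversals is thin, and your mice may show none. Checking needs no new measurements, so do it before committing a season's work.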